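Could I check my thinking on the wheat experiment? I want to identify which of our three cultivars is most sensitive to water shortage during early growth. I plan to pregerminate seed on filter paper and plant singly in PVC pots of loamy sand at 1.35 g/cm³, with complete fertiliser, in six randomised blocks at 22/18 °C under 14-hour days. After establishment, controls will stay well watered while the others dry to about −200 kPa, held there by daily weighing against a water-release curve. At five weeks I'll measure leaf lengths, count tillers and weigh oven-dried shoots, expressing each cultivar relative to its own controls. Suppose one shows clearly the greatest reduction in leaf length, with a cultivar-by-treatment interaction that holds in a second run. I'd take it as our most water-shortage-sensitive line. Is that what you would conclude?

Let's start with what a root experiences as this soil dries. Treating matric potential as a measure of water shortage assumes that the medium otherwise stays much the same. That is approximately true of something like vermiculite, which remains easy to penetrate. In packed mineral soil, suction pulls grains together, so drying also increases strength. Wheat roots meeting mechanical resistance can slow leaf elongation and tillering even with ample water, and cultivars can differ in that response.

Would the effect be large enough here? Loamy sand at 1.35 g/cm³ is fairly loose, which helps, but its fines retain water bridges between grains. As a rough estimate, penetration resistance could rise severalfold by −200 kPa, perhaps reaching a megapascal, enough to slow roots. Our most affected cultivar might therefore be the one most responsive to hard soil. Expressing it relative to controls cannot separate these causes, because the controls are both wetter and softer. A second run would reproduce the same ambiguity.

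Other worries carry less weight. Inherent differences in leaf size are largely handled by using each cultivar's own controls, and shoot mass will show whether shorter leaves mean less growth. Complete fertiliser makes nutrient shortage less likely. The release curve is flat at this dryness, so daily watering gives only a nominal −200 kPa, but weighing each pot at least stops larger plants from drifting progressively drier.

I would conclude that this line's leaf growth is the most sensitive to drying of this soil, with a real risk that strength drives the ranking. I am confident the design cannot separate the two, though unsure which dominates. Before calling it the most sensitive to water shortage, I would make one addition: repeat the comparison in loose vermiculite at the same matric potential, using its own release curve. If the same cultivar still suffers most where the medium stays weak, we have good grounds for your interpretation.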